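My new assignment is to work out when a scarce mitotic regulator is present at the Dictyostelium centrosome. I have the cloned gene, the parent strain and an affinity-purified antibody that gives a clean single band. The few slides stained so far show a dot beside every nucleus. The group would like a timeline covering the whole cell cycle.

The natural first move is to express a GFP fusion from a strong promoter and see whether it matches the staining. But what would a match tell me? Overproduction can turn a transient signal into a constant one, and the antibody could give a constant signal by binding a structural protein of similar size. I could be misled twice.

I will therefore put mNeonGreen at the end of the endogenous gene, add no promoter, and confirm replacement by PCR. Should it prove faint, I will use a tandem tag. Growth, development and mitotic length all need comparing with the parent.

With red tubulin as my clock, I will take gentle spinning-disk stacks every 15 seconds, starting before mitosis. Microtubule breakdown is zero, anaphase onset is A, and cytokinesis is C. An arrival or departure at time t becomes t/A if early and (t−A)/(C−A) if late.

My timeline will follow the healthy knock-in, with blank intervals labeled "not detectable." Before blaming the antibody, I would need to stain depleted cells.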